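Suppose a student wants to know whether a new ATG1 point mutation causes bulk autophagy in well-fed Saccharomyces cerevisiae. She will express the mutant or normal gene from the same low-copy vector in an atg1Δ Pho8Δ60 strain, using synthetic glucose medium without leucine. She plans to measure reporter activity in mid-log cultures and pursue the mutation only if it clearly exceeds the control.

Question 1. Which outcome of her plan could mislead her?

A small or missing difference could. Constitutive autophagy can yield very little Pho8Δ60 signal in cells that are fed and dividing. For Atg13-44A expressed from a plasmid, arrest with hydroxyurea (HU) turns a slight signal into a large one, and wild type does not move. The effect is not established for ATG1 mutants, but she should look for it before giving up. A reproducible excess in growing cells would already show induction and make arrest unnecessary.

Question 2. What should she do if the strains look nearly alike?

She should compare them after four hours in 200 mM HU. She grows both to log phase in the same medium, dilutes them to OD600 0.3, and takes three 9 mL portions of each. The first receives 1 mL of freshly made 2 M HU. The second grows on untreated, and the third is washed into nitrogen-free medium to show that the assay works. She tracks OD and measures activity in all six at four hours. Eight hours gives more signal, but continued TORC1 activity is established only at four. She can check that activity by blotting for Sch9 phosphorylated at Thr737, with starved cells in a neighboring lane.

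Question 3. What may she conclude?

If HU raises both strains, the comparison is confounded. If it raises neither, although growth slows and starvation works, she reports no detectable induction in these conditions. A rise confined to the mutant points to bulk autophagy, provided it disappears in atg17Δ and persists in atg19Δ.

That rise is not the flux of untreated cells. Reduced dilution of the enzyme is its probable cause, yet HU stress may add autophagy, and the deletions do not separate these possibilities. Claiming induction without HU requires untreated mutant cells to exceed wild type in activity or in autophagic bodies in a pep4Δ background. Given a confirmed mutant-only rise, she should report autophagy under HU arrest and pursue the mutation.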